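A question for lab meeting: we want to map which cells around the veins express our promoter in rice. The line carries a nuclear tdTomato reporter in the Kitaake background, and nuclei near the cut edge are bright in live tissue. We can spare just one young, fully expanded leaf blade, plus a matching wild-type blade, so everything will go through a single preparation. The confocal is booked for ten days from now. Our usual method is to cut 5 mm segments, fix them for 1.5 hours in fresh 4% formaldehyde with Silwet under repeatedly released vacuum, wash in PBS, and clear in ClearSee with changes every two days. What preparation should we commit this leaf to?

There is one reporter blade, and the bright nuclei at its cut edge show that tdTomato is made and matures. Their position probably reflects easier optical access. Wounding could induce the promoter, but new fluorescent protein takes time to appear, so segments dropped straight into fixative should preserve the pattern of the intact leaf.

The fixative has to get past a waxy surface and trapped air. If it failed, unfixed reporter could leak from nuclei and wash away in the detergent, leaving false negatives. However, the segments have two open ends, and Silwet with repeatedly released vacuum addresses exactly this barrier. Ninety minutes in fresh formaldehyde should anchor the protein, while much longer fixation risks dimming it and raising background.

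The PBS wash removes free fixative, and ClearSee then draws out chlorophyll, which leaves with each change. The crosslinked reporter should stay behind, and tdTomato generally tolerates this mixture. Solvent clearing might be quicker, but it would put the fluorescence at greater risk. Browning is possible, although nothing about this young leaf or the lab's routine suggests a need for additives.

Rice clears slowly, and its silica will remain, so ten days may not give perfect transparency. The blade is thin away from the midrib, though, and the cells around the smaller veins should be within reach. Sectioning everything beforehand would ease access, but would sacrifice continuous cell files that help identify the bundle sheath.

At the microscope, lignified walls may glow in the reporter channel. Compact nuclei should be distinguishable from wall outlines, and the wild-type blade will show what background looks like at the same depth and settings.

I would commit both blades to the usual fixation and ClearSee method now, keeping them dark and changing the solution every two days until imaging. My one precaution is to confirm that the segments look water-soaked and sink during infiltration, repeating the vacuum promptly for any that float. I am fairly confident this will give a usable map, particularly around the smaller veins.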